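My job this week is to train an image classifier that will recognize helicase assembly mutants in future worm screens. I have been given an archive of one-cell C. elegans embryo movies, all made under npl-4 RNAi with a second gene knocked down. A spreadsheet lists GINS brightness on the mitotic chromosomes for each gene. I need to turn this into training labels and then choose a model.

If I label every dim mitosis as failed assembly, the model will learn my mistake, because losing a helicase activator also dims mitotic GINS. Trustworthy labels need new movies without npl-4 RNAi, showing histone and GINS in the female pronucleus immediately after meiosis II. Both classes decondense late, but their chromosomes differ during the wait. I will assign "assembly" where GINS is missing from them despite normal licensing and nuclear GINS, and "probable activation" where it remains together with CDC-45. Genes with only mitotic data stay unlabeled.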